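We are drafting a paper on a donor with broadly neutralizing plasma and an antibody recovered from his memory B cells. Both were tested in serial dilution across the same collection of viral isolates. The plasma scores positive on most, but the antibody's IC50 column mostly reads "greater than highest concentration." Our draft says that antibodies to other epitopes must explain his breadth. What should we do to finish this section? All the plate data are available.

Hold that sentence until you have seen what lies behind each "greater than." The entry could mean no activity, a curve still climbing, or a curve that rose and then stalled below half inhibition. In the last case the antibody recognizes the isolate, and may share the plasma's specificity, yet no dose will yield an IC50.

First, distinguish these cases by plotting and refitting. Model percent inhibition as T/[1 + (m/c)^h] for concentration c, midpoint m and slope h, leaving the upper limit T unconstrained. Several limits near or under 50% are your signal to use IC20 for every isolate. If active curves instead run to nearly 100%, stay with IC50.

Second, find where each curve crosses 20% on the absolute inhibition scale, using IC20 = m × [20/(T − 20)]^(1/h). With T equal to 40, for instance, IC20 equals the midpoint. Accept an isolate as sensitive only if T is above 20 and the crossing is reproducible, dose-dependent and reached by your highest dose.

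Third, prove that so small an effect is measurable in your hands, because this threshold has not been widely validated. Across identical isolates and concentrations, an unrelated antibody should never yield an IC20, and poor neutralizers should not acquire breadth. Should control noise exceed 20%, move the cutoff above it. Never choose the cutoff that makes the plasma comparison look best.

Fourth, redo that comparison. Tabulate which isolates are sensitive to antibody, plasma or both, taking, for example, ID50 above 100 as plasma-positive. Then run a Spearman test of IC20 against ID50, with resistant isolates tied at the weakest rank. Substantial overlap and a strongly negative coefficient would argue against your draft.

Fifth, give readers every isolate's maximum inhibition, together with coverage at IC20, IC50 and IC80.

Finally, test the plasma on epitope mutants that the antibody fails to neutralize. Its titer should fall if they share a target.

If these checks agree, write that the antibody represents the specificity behind the breadth despite its sparse IC50s. Add that it cannot itself account for ID50s on isolates where it stalls below 50%. More potent clonal relatives are a likely but unproven source. Make no claim of protection from IC20 coverage.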